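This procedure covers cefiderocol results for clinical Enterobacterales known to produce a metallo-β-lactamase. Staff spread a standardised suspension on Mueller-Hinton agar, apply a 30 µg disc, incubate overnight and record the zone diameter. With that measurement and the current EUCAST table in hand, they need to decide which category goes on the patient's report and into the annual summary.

A small zone is weak evidence of cefiderocol resistance in this group. With some discs and agars, most apparently resistant isolates are actually susceptible.

1. Release susceptible zones lying outside the area of technical uncertainty, as these are generally dependable.
2. Hold all the rest, however small, because false resistance extends beneath that area.
3. Determine their minimum inhibitory concentrations by microdilution in iron-depleted broth, which standardises the conditions for drug uptake.
4. Use that category for both reports and summaries (susceptible at ≤2 mg/L, unless your table differs), so that disc errors reach neither.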